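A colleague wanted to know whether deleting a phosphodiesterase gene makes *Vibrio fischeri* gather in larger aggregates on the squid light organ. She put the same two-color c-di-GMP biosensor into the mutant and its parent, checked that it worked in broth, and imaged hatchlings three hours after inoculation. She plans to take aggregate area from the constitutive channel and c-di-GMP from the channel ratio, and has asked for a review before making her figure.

The figure needs more animals first. Sensor expression rises with c-di-GMP, and the sensor can loosen aggregates in the strain that induces it most, despite working in broth. That would spoil both of her measurements. She should inoculate separate hatchlings with each strain carrying only constitutive GFP, matching dose and timing, and take all sizes and counts from those. She should then compare area, number and compactness between labels, starting with the mutant. Ratios are usable only for strains whose two versions agree. Otherwise, she should report that c-di-GMP could not be measured reliably in the host.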